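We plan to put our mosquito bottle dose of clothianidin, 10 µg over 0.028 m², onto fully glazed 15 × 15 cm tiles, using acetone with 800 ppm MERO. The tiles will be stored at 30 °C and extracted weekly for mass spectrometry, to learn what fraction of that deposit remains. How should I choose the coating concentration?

Solution soaking into the ceramic is a common worry, but your glaze seals the pores. What catches my eye is an adjuvant-dependent recipe moving to a different surface, where equal deposits need not have equal biological effects. Insecticides that need MERO can be about 10 to 200 times less potent on tiles than in bottles, and nobody knows why. A mortality test would therefore need both MERO and dose recalibrated.

Your endpoint, however, is the mass remaining, and that answer holds however poorly the deposit kills. Simply convert by area. The bottle dose is 0.357 mg/m², so spread 1.125 ml of a 7.14 µg/ml solution on each tile, and express each week's recovery relative to freshly coated tiles.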